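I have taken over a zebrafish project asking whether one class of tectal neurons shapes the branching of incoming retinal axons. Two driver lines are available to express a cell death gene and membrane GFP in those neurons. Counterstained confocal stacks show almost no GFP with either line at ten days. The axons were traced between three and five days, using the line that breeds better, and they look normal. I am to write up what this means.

Calling these neurons dispensable would assume that they were gone while the axons branched. In pupal fly brains, Hid can leave about half the membrane signal after two days, despite nearly complete adult loss. Fish may clear cells faster, so I need to measure it. For both lines at days three, four and five, I will calculate R = mean GFP / mean counterstain in matched regions, then loss = 1 − mean R(ablated) / mean R(same-age controls). I will retrace axons in whichever line leaves least while preserving the tectum, and claim independence only for days when the neurons were largely absent.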